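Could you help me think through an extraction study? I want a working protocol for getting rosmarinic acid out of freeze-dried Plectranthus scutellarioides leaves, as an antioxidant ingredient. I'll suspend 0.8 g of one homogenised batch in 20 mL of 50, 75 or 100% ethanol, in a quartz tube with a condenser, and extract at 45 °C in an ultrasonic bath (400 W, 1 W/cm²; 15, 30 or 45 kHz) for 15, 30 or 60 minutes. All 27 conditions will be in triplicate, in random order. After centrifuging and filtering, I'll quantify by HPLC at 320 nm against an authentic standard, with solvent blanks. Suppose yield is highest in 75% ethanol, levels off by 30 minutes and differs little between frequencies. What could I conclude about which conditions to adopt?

You could adopt 75% ethanol for 30 minutes at 45 °C, using 0.8 g of leaf per 20 mL and whichever frequency is most convenient. Provided the solvent difference clearly exceeds the scatter among triplicates, that is a sound working protocol and the best of the conditions you tested.

The solvent result makes chemical sense. Water swells the dried tissue and helps release a fairly polar phenolic acid, while ethanol dissolves it well and penetrates the leaf material. Neat ethanol swells the tissue poorly. The exact optimum may lie somewhat either side of 75%, but you do not need to find it to have a useful method. The plateau means that doubling the time to an hour costs energy and throughput for no useful gain, and the similar yields across frequencies let you choose on equipment availability. One homogenised batch and a random run order make these comparisons fair, although absolute yields will vary between harvests.

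Since you want an antioxidant, it is natural to wonder whether sonication could oxidise the compound and leave you with a high yield of something inactive. For that to happen, a substantial fraction would have to be altered while still being counted as rosmarinic acid. Radical production is modest at these low frequencies, and the ethanol, at roughly 13 M, vastly outnumbers the rosmarinic acid and intercepts hydroxyl radicals. Your HPLC method also measures the intact molecule, since oxidising its catechol groups would generally change its retention and absorbance. Damage would therefore appear as lost yield, and a level yield from 30 to 60 minutes gives no sign of that. The intact rosmarinic acid you recover has the same antioxidant chemistry however it was extracted, so you can choose your conditions on yield.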